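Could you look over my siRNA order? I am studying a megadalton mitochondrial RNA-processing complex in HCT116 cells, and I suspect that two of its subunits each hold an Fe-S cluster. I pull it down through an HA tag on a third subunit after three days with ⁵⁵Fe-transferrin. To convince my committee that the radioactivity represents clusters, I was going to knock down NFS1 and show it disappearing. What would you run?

Order siRNAs against both suspected cluster-binding subunits and use them together. Losing a core factor like NFS1 drives mitochondrial iron accumulation, so your beads could get hotter even as real clusters disappear. Removing the ligands should avoid that.

Confirm comparable lysate ⁵⁵Fe per milligram, then normalize bead counts to input protein. Look for a drop toward an unrelated HA-tagged mitochondrial bait, and blot for complex integrity.

Not every lab sees the increase. Before trusting NFS1 knockdown, test its effect on lysate iron and control beads.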